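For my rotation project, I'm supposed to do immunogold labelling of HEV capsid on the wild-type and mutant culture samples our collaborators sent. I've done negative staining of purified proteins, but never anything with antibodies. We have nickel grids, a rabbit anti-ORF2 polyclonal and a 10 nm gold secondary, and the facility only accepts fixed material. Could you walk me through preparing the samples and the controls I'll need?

I'd label on the grid, then fix and stain. The catch is that culture-derived HEV is mostly wrapped in membrane that hides ORF2, so run every sample, mutants included, with and without detergent. Even ORF3-null virus can keep its envelope when it comes from PLC/PRF/5 medium. Work at your approved containment, usually BSL-2, and agree the inactivation method with the facility first. Check whether the samples arrived fixed, since that hampers membrane removal.

Clarify the medium, then pellet through 20% sucrose at about 100,000 g for two to three hours to concentrate virus and remove most soluble ORF2. Resuspend in 30 to 50 µL PBS. Treat half with 0.5% NP-40 for 30 minutes, or 1% sodium deoxycholate for 2 hours at 37°C, then dilute and re-pellet, because detergent spoils adsorption and staining.

Float glow-discharged, carbon/Formvar-coated nickel grids on 5 to 10 µL of sample for 10 minutes. Working on Parafilm in a humid chamber, block with 1% BSA in PBS for 20 minutes, then apply primary for an hour, initially trying 1:50, 1:200 and 1:1,000. Wash on five drops of blocker, apply anti-rabbit gold at about 1:20 for 45 minutes, and wash on five drops of PBS. Fix with 2% glutaraldehyde for the facility's required time, rinse on five drops of water, since phosphate precipitates uranyl, and stain with 2% uranyl acetate. Use antimagnetic forceps and never let grids dry between steps.

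Your controls are no primary, matched non-immune rabbit IgG or serum, and mock-infected medium processed identically. Add ORF2 virus-like particles as a positive if available, and practise on those first. Count gold on roughly 100 particles per condition, looking for decorated capsids around 30 nm and largely unlabelled enveloped particles around 40 nm.

If gold is everywhere, dilute the primary further. If particles are scarce, concentrate more, checking a plain negative stain before labelling again. If fixation must come first, use paraformaldehyde after the detergent step, as it preserves epitopes better than glutaraldehyde.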